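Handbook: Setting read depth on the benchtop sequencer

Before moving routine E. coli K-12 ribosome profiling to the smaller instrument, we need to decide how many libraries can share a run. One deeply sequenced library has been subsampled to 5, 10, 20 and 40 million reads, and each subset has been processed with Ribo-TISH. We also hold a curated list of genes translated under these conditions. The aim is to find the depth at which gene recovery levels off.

1. Count a gene only when it and one prediction each cover at least 70% of the other. Ribo-TISH often calls short pieces inside bacterial genes. In-frame pieces share the gene's stop, so a curve based on stop matches can plateau while few whole genes are recovered.

2. At each depth, run this on coding coordinates and divide by the number of listed genes to get sensitivity:

   `bedtools intersect -u -s -f 0.7 -r -a curated.bed -b subset_orfs.bed | wc -l`

3. Plot additional curves using `-f 0.01` and `-f 0.9`, because 70% is only a convention and the spacing between curves reveals length errors.

4. Browse genes that pass only the loosest cutoff, since either fragments or overlapping neighbors could explain them. If fragments persist at full depth, try a bacterial caller such as DeepRibo before buying more reads.

5. Choose the depth from the 70% curve, provided its plateau is usefully high. Also require matching stops if frame matters, as overlap ignores frame. Neither test confirms exact start sites.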